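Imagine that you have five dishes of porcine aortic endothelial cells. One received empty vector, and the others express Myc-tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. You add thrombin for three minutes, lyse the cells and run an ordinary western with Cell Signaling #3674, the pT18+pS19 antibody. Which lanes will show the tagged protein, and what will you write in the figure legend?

A quick answer gets the S19A lane wrong, either by predicting a blank or by labeling its band di-phosphorylated. You should expect two positive constructs, wild type and S19A. T18A and the double mutant stay blank. Kinases can still reach T18 when serine 19 is gone, and this antibody accepts the resulting protein on a membrane.

Why might validation miss that? In native lysates it picks out just the doubly phosphorylated form. Perhaps it mainly reads pT18, which native protein seldom carries alone, or perhaps the alanine helps it bind. It also hardly stains S19A cells by immunofluorescence. So you have to demonstrate specificity mutant by mutant and assay by assay.

To write your legend, put the lysates and unstimulated controls on a Phos-tag gel. Total light chain antibody reveals three rungs for tagged wild type, carrying zero, one and two phosphates as you climb. Probe a duplicate with #3674 and look for S19A on the middle rung. Then you can call it mono-phosphorylated at T18. We cannot predict its brightness, and another antibody or stimulus needs retesting.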